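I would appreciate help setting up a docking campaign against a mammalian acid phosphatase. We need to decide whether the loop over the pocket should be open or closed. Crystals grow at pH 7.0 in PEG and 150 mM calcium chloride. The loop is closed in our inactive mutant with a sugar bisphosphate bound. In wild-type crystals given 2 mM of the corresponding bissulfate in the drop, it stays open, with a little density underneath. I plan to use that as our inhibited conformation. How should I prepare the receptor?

Establish that the open structure contains inhibitor before docking into it. It may simply be free enzyme. The affinity of a charged mimic can drop by a factor of about a hundred over 2.5 pH units, and substrate binding at pH 7.0 does not show that the bissulfate binds there.

1. Run inhibition curves at several pH values between 7.0 and a point well below the activity optimum, always with the same substrate concentration, [S]. Everything else depends on this measurement.

2. Obtain Km at each pH and, for competitive inhibition, convert with Ki = IC50/(1 + [S]/Km). Treat [L]/([L] + Ki) as an optimistic occupancy at ligand concentration [L]. For example, a Ki of 8 mM would make your soak only 20% occupied at best. Tight binding at 7.0 would make a pH change unnecessary.

3. Continue growing crystals at 7.0, then transfer them to the most inhibitory pH that preserves diffraction. Prepare that solution from scratch with around 0.6 M buffer, so that ligand and carried-over liquid cannot alter its pH.

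4. Bring the bissulfate close to its solubility limit and begin with soaks of 10–25 minutes.

5. Add cryoprotectant without changing pH, buffer strength or ligand concentration. Use shorter soaks or intermediate pH steps if the crystals suffer.

6. Calculate an omit map and demand density for the sugar and both sulfates, using an asymmetric feature to settle orientation. One tetrahedral blob is probably a free ion. If the site is empty, return to pH before extending soaks or cocrystallizing.

7. Choose the loop conformation from the verified complex, and assign protonation for the pH at which your compounds must work.

This strategy rests on sparse evidence, and calcium could also interfere, so assay with and without it. Collect a ligand-free dataset in the new solution too, to check whether acidity alone moves the loop.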